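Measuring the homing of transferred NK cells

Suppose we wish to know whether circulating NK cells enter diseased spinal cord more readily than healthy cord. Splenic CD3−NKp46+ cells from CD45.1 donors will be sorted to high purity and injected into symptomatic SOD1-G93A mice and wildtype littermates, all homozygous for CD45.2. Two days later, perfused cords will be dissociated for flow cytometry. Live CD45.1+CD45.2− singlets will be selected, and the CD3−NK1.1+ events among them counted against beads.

The conventional gate is adequate for this design. To see why, consider what would happen if we counted the recipient's own cells. In symptomatic SOD1-G93A cord, microglia and other myeloid cells that stain for NK1.1 are more common than in wildtype, at least with one antibody panel. Since experience differs from lab to lab, anyone counting endogenous NK cells should examine their CD45+CD3−NK1.1+ events for CD45 level, CX3CR1 and F4/80. They should remove any myeloid cells and verify the rest with NKp46 or CD49b. CD11b alone is unsuitable for the removal because mature NK cells share it.

Here, however, every host microglial cell and macrophage carries CD45.2 and leaves the analysis before NK1.1 is read. The donor cells were already selected by NKp46, so further lineage stains would add little.

Divide the donor CD3−NK1.1+ events by the bead events, multiply by the number of beads added, and divide by the fraction of the cord sample in the tube. Normalise to the number of cells injected, and compare the two recipient groups directly.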